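The protein alpha-1-antitrypsin has a single cysteine, which manufacture can leave capped or free. That probably explains why only some commercial preparations make blood cells yield an anti-inflammatory medium. A sample size borrowed from work with one product may be useless with another, whose effect is close to zero.

A dose of lactoferrin transfers just as badly. Enough of this milk protein to stop yeast growing, when supplied as dairy powder, may do little when supplied pure and intact. The powder's advantage probably lies in potent fragments.

In each case, the number belongs to a source as well as a substance.

**Exercise**

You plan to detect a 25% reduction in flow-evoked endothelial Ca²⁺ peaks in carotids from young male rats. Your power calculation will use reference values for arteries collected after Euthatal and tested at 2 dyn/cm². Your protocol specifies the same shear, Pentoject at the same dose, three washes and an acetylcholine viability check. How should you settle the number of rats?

**Solution**

The calculation carries numbers from one product to another, and matching the dose doesn't make that safe. Here the product is the pentobarbital used for euthanasia. Because it is incidental to the question, unlike the two proteins, it can be dropped.

Flow responses survive Euthatal but are almost absent after Pentoject, possibly because of excipients. Washing doesn't reverse this, and acetylcholine still activates most cells. Your arteries would pass inspection with almost no signal left to reduce, so the calculation would greatly overstate your power.

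Settle the euthanasia method before the number. Use rising CO₂ with femoral exsanguination, confirm in a pilot that nearly all cells respond to flow, and calculate group size from the variation between those rats. If a barbiturate is compulsory, budget a few extra animals to validate that product's flow response against CO₂ first.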